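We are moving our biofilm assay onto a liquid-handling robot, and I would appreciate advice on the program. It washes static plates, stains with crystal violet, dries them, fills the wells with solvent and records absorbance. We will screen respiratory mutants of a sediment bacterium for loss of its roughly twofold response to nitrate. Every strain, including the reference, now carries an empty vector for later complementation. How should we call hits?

Most people would rank mutants by their treated-to-untreated absorbance ratio. However, a vector can thicken the ring at the liquid surface until nitrate-driven growth on the well bottom barely changes the total, making responders resemble nonresponders.

Pause the robot before it dispenses solvent. Image the undersides, inspect the walls and score the two regions separately. Check whether your vector has this effect by including plasmid-free reference and reductase mutant strains, with and without nitrate. If a pilot plate shows dominant or variable rings, call hits from the nitrate response in the bottom images.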